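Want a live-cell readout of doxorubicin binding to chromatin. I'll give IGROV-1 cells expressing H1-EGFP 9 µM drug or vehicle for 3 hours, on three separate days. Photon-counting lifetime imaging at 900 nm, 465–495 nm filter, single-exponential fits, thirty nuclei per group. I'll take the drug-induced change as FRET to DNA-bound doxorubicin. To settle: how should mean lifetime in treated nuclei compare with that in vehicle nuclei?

Over three hours, doxorubicin will enter the cells, and although some is pumped out or trapped in acidic vesicles, much will accumulate in DNA. There it can accept energy from nearby H1-EGFP. Its own emission lies well to the red of your filter, which collects EGFP's blue edge, so you sacrifice photons but get a clean donor signal.

Could the drug shorten the lifetime of any EGFP, regardless of chromatin binding? Unbound drug would need roughly millimolar concentrations to put enough acceptors within transfer distance, and EGFP's barrel shields it from collisional quenching. The free pool should be micromolar at most, far too dilute. Only where drug is packed along DNA is that local density likely. Untethered nuclear EGFP might therefore shorten slightly too, but that would still reflect DNA-bound drug.

The donor can also move. H1 exchanges rapidly, and doxorubicin at this dose can displace some from chromatin, leaving it less quenched. That would shrink the response, but abolishing it would require nearly all the H1-EGFP to stay away from drug-loaded DNA, which is unlikely in a crowded nucleus. Any redistribution should be visible in your intensity images.

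Mean lifetime should be shorter in treated nuclei, falling from roughly 2.3–2.5 ns by perhaps a few tenths of a nanosecond. Reading that as FRET to DNA-bound doxorubicin is reasonable. Your single-exponential fit averages differently quenched donors, so treat the drop as an index of binding, without converting it to an occupancy or distance.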